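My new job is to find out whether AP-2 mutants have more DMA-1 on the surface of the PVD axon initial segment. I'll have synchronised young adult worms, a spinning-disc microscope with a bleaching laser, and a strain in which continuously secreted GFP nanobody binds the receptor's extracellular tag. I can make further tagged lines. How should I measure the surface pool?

I want a present location, but the label has been accumulating for days. Anything that stays fluorescent after moving can testify to something that isn't there. I'm reminded of marmosets whose sperm glow despite lacking detectable transgene, possibly because a littermate's immune cells, acquired before birth, supply the protein.

In my worms, endosomes would inherit fluorescence from the membrane. They probably provide much of the wild-type signal, since AP-2 loss dims this reporter. If I simply summed green, I might report less surface DMA-1 even if there were more.

So I'll treat green as a record of surface exposure and sort out the pools first. I'll compare summed punctate and diffuse signal in wild type. In a directly tagged endogenous line, I'll bleach each pool: surface receptor should recover by lateral diffusion, while isolated vesicles should recover poorly. Surface clusters can also be immobile, so I'll check overlap with AP-2 and RAB-7. Only then will I compare the surface pool between genotypes, keeping total green and puncta per micron as separate measurements.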